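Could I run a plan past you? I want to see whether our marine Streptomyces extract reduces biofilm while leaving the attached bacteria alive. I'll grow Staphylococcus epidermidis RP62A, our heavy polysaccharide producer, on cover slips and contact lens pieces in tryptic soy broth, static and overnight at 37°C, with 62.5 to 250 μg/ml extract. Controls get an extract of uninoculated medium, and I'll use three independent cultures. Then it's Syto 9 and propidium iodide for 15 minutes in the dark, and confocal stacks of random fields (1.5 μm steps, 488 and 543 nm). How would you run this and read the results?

Both dyes report nucleic acid: Syto 9 enters essentially all cells, while propidium iodide enters those with damaged membranes. I'm therefore reading membrane integrity as a proxy for life. Could RP62A's matrix keep propidium out and make dead cells look green? The polysaccharide is highly hydrated and the dye is small. Even with diffusion slowed tenfold, I roughly estimate seconds to a minute or so to cross a few tens of micrometres. Fifteen minutes is ample, and a thinner treated film would be easier still to stain and image.

Next I ask what else could glow. Extracellular DNA binds propidium, and lens material can retain dye. These usually give haze or a sheet of background that I can distinguish from filled cocci. Extracellular DNA would also tend to exaggerate death, so it would not undermine a mostly green result.

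If the extract were killing the attached cells, I'd expect the red fraction to rise with dose. If it merely suppressed growth, I could see a sparse green film, since it is present throughout the incubation. That affects the explanation for the reduction, though not whether the attached cells are intact, and viable counts from the same wells would address it.

I'd run the plan essentially as written. I would rinse gently in saline, stain without fixing or drying, and scan the channels sequentially with fixed settings, using an alcohol-killed biofilm and a stained sterile lens piece to set thresholds. For each surface, I'd measure biovolume, thickness, coverage and the red fraction through the depth of the stack. A dose-dependent fall in biovolume, with a red fraction as low as in the medium-extract control, would mean less biofilm with the remaining bacteria membrane-intact and most likely alive. A rising red fraction would indicate damage or killing at those doses.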